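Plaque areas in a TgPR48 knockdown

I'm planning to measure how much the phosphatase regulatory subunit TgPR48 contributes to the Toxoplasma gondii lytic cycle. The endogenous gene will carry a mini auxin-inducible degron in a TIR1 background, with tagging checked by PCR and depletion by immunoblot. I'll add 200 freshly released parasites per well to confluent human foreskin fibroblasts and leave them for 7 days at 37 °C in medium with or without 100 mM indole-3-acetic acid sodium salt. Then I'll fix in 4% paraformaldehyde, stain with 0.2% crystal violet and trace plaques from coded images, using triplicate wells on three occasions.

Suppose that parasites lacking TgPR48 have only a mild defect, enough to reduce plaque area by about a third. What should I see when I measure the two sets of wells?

Your PCR and immunoblot could both look perfect while the plaque assay misleads, because neither shows what auxin does to the culture over a week. At the usual 500 µM, fibroblasts and parasites generally tolerate it well. You have written 100 mM, however, which is 200 times that dose.

As the sodium salt, this adds roughly 200 mOsm to a medium of about 300 mOsm, along with about 20 g/L of a membrane-permeant weak acid. That is very likely to damage the fibroblasts and stop parasite growth whether or not TgPR48 is degraded. A short depletion test could still show the band disappearing, and your untreated wells would look healthy.

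As written, I would expect normal plaques without auxin, and few or no measurable plaques with it, probably on a thinned or detached monolayer. You would not see the one-third reduction, and TgPR48 could wrongly appear essential. Check whether 100 mM is actually your stock concentration, use 500 µM final, and include the untagged TIR1 parent with and without auxin. You should then see similar plaque numbers, with areas about two thirds of untreated in the tagged line and essentially unchanged in the parent.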